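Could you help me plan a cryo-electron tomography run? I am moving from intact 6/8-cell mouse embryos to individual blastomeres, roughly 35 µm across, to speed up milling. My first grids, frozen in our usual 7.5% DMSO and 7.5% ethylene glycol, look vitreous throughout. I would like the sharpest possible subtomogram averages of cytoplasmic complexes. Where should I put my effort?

Start by cutting the cryoprotectant to about a third. Smaller specimens need less, and the excess drains the contrast that alignment depends on while leaving the ice looking flawless.

Give the cells 3 minutes in KSOM with 1.75% of both agents, follow with 3 minutes at 2.33% each, and plunge them well spaced. Expect dependable vitrification at 2.33% and incomplete vitrification if you finish at 1.75%. Try neighbouring doses on your freezer and choose the lowest dependable one. The benefit's size is uncertain, so compare with your existing grids at matching thickness and defocus.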